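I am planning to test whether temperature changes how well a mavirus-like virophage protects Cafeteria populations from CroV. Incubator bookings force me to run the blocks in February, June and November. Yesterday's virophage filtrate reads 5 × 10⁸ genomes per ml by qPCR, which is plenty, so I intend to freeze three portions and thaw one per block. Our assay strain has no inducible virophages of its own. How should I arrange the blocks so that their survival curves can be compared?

Include every temperature in every block, but first change how you supply the virophage. Freezing is reported to inactivate these particles. Thawed portions could still give good qPCR counts while protecting nothing at any temperature. The evidence is thin, and you can check it by testing whether a thawed sample multiplies with CroV.

Make a carrier line now from refrigerated filtrate. After two 0.22 µm filtrations, add a range of doses to your assay strain, leaving CroV out. Passage for a week while the virophage integrates. From a culture whose washed cells average 0.1–0.3 polymerase B copies per genome, plate 0.3 cells per well across several plates. Cryopreserve qPCR-positive clones, and confirm that one yields the expected virophage after thawing.

Before each block, expand that same clone and induce it with CroV at 0.01–0.1 infectious units per cell. Double-filter once 90% have died. Boost this weak harvest once in the assay strain, using at most 0.01 infectious virophages and 0.1 CroV per cell. Filter again, refrigerate, and use within a fortnight. Include block in your analysis, since preparations will still vary in potency.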